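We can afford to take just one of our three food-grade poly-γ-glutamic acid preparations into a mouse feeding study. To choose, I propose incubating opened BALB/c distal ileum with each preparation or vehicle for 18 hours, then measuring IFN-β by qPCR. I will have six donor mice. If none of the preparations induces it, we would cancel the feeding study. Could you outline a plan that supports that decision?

The natural first move is to extract the segments and pour away the medium, which could lead you to cancel over an active product. Explants can shed villi, and with this polymer at 18 hours, the IFN-β increase is found in those villi. What remains, Peyer's patches included, shows no clear increase.

Cut 1-cm segments and compare preparations with vehicle within one mouse and one patch category. Villi from segments with a patch respond more, so uneven allocation could pick your winner for you.

Keep each well's medium and add gentle cold PBS rinses of the well and segment. Try 500 × g for 5 minutes at 4 °C, accepting those settings once microscopy shows pelleted villi. Lyse pellets immediately and process the segments separately. Check whether pellet RNA yield or integrity differs among preparations.

For each fraction, take ΔCq as IFN-β Cq minus reference Cq, and calculate 2^−(preparation ΔCq − vehicle ΔCq). Advance the preparation with the strongest consistent villus induction, and cancel only if both fractions stay flat with sound RNA.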